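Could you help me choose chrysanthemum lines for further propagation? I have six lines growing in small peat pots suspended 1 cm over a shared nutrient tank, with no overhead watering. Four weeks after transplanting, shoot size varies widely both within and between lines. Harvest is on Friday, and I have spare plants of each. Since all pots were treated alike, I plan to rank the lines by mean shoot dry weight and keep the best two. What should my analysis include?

Your ranking needs to allow for peat moisture, which may differ greatly despite identical handling. Where even three roots cling together across that gap, they can draw up enough solution to keep a pot above 70% water by volume. An unconnected neighbour may fall below 30%. Your line means could therefore mix very different growing conditions.

1. Before anyone lifts a plant, score it as having no roots in the solution, separate roots, or a continuous wet bundle. This is the essential record, because harvesting pulls wet roots together. Note the gap and pot height as well.
2. At harvest, keep each shoot weight linked to its line and root class.
3. Oven dry peat from each class within each line. Calculate percent water as 100 × grams lost / pot volume in cubic centimetres. Pots with separate roots particularly need measuring, as their moisture cannot be assumed.
4. Tabulate class frequency, moisture and shoot weight for every line, stating which pots had a capillary connection.
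5. Rank the lines overall, then within classes. A line that leads both ways is a safer choice. If its lead disappears within classes, retest it at controlled moisture before deciding. Keep both rankings, since vigorous rooting may itself make bundles more likely.
6. Among your spares, tease a few bundles apart and check whether those pots become drier than untouched ones.
7. In the next planting, sample soon after transplanting and again after establishment, because a pot that ends wet may have started dry.

The moisture figures are only rough guides from sparse evidence, and the effect on growth is unsettled. Very wet peat holds little air, but compaction may also contribute, so pack the pots uniformly in any retest.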